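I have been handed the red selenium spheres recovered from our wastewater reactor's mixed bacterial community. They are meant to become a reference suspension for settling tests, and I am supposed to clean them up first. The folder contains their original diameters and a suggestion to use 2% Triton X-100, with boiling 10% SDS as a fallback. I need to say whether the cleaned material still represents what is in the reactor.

I can't assume Triton is harmless. It takes off less lipid-rich cap than SDS, yet could clump these more, changing how they settle. I can't trust SDS either: one strain's particles may keep their size or enlarge progressively with stripping, and why is unknown.

I'll run both beside an untreated portion. Lipid, protein and carbohydrate per dry milligram will tell me what stayed on. Diameter, polydispersity and several electron micrographs will separately reveal clumping. With conflicting findings between labs, and a mixed community here, I need to test this myself.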